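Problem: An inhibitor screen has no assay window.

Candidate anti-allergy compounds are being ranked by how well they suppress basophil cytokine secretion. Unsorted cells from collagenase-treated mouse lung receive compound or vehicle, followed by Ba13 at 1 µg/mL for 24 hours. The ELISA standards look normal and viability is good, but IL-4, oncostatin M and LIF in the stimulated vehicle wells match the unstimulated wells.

The usual remedy is to add more cells, but that leaves the likeliest fault in place. Ba13, which targets CD200R3, can leave responsive basophils silent in lung digests.

Switch to anti-FcεRIα (MAR-1) at 1 µg/mL, without priming. Take supernatants after 3 hours, when background is lower and the short-lived LIF rise is still detectable. Require IL-4 in vehicle wells to exceed the isotype control before ranking compounds. Experience differs between laboratories, so test both antibodies on one digest. If only MAR-1 works, the stimulus was the problem.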